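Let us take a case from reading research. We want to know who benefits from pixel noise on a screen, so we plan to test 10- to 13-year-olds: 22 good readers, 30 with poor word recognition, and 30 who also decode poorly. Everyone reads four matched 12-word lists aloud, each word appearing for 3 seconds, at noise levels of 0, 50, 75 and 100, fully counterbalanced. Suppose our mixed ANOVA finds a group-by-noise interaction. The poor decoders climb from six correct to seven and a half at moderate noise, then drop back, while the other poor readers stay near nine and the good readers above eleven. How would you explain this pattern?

The first consideration is the ceiling. Good readers scoring above eleven out of twelve have almost no room to improve, and their compressed variance strains the ANOVA assumptions. Their flat line therefore cannot show that noise does nothing for skilled reading. For the ceiling to explain the whole interaction, however, all groups would need to share a benefit that the scale conceals. The other poor readers have about three words of headroom and still stay flat, so the informative contrast survives. A binomial mixed model of the two poor-reading groups would test it directly.

Regression to the mean might also seem tempting, because the weakest readers improve. However, it would not favour the middle noise levels, and neither would practice or list difficulty under full counterbalancing. None of these readily produces a rise followed by a fall.

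The likeliest reading is a real, modest benefit of moderate noise for children with poor decoding, amounting to about one and a half words, or 12.5 percentage points. The inverted U fits a stochastic resonance account, in which some noise helps weak signals reach threshold while too much masks the letters. Children whose letter-to-sound processing is weakest would have most to gain, whereas the other poor readers may be limited by something noise does not help. A shift towards optimal arousal or attention could give the same curve, so these scores do not identify the mechanism. They support an immediate benefit in single-word reading for this subgroup, with transfer to continuous text still untested.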